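An unchanged cell count beneath a porous membrane is easily read as unchanged migration. In a long assay, however, extra cells may have crossed and dropped to the well floor, where nobody counts them.

A weak ceramide signal can mislead similarly. When fat is removed from a lipid extract with hexane, some ceramides go too, while phospholipids remain. Both measurements describe a selected remnant of the sample.

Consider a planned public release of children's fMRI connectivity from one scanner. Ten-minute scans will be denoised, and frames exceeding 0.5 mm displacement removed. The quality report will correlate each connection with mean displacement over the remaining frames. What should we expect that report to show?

The report measures the very property used to discard material, and such trimming makes different samples resemble one another. Removed frames are the counterpart of the fallen cells and lost ceramides. Imagine one child keeping 290 of 300 frames and another keeping 150. Both could average 0.15 mm, although the second child's connectivity rests on about half as much data.

Expect a report that may well pass, even if connectivity depends on frame loss. Whether it does, and in which direction, must be measured. Correlate connections with scrubbed-frame count and proportion retained as well, permuting each measure across children to build its null. Aim for over 95% overlap on all three measures. If any falls short, revisit denoising or exclusions and recheck before release.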